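Read a gait analysis hastily, and you may take two slopes for a clean comparison of walking stability. But curves showing how strides drift apart rise for different lengths of time in different signals. The same fitting window can include one curve's plateau and stop halfway up another.

Drug testing has a related hazard. Medicine dispersed in the polymer HPMCAS-HF can dissolve well at a standard test pH, yet poorly at the lower pH reported in fed monkeys, probably because it crystallizes while trapped. Both examples show how much a verdict can owe to where the dial was left.

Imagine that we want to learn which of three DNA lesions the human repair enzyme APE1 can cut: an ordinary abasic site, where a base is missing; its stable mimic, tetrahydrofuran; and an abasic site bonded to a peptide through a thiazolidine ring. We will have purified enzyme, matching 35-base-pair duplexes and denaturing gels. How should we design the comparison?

A mixed field of contestants invites one protocol, for fairness. Yet contestants have their own ranges, and those furthest from the chosen conditions lose ground. Incubation time is our fitting window, and buffer is our test fluid. The customary choices, ten minutes at pH 7.5 with 10 mM magnesium chloride, suit the first two lesions and would falsely mark the third as uncuttable.

No analogy predicts the cure, and its mechanism is unknown. Even micromolar APE1 scarcely cuts the adduct in that buffer. At pH 6.8 with a hundredth as much magnesium, just 20 nM saturates the reaction, although cutting half still takes about 17 minutes.

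So test every lesion in both buffers, varying the enzyme and sampling for at least 40 minutes beside enzyme-free controls. Finally, label the strand's 3′ end. A fragment slowed by its attached peptide shows that APE1 cut the adduct itself.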